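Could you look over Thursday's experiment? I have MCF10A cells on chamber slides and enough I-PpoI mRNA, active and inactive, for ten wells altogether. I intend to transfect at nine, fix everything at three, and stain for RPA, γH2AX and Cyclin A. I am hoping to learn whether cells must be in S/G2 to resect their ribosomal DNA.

Spread those wells across the day, fixing an active and inactive pair at nine, ten, eleven, one and three. By three, G1 cells may also have RPA, possibly from repeated cutting, which would obscure your answer.

Expect ten or eleven to be decisive. Your line may differ, so choose the first pair showing clear, comparable γH2AX in both Cyclin A groups and S/G2 nucleolar RPA above the inactive control. There, compare the share of damaged cells with RPA in each group. Describe any afternoon G1 signal separately, as following sustained nuclease exposure.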